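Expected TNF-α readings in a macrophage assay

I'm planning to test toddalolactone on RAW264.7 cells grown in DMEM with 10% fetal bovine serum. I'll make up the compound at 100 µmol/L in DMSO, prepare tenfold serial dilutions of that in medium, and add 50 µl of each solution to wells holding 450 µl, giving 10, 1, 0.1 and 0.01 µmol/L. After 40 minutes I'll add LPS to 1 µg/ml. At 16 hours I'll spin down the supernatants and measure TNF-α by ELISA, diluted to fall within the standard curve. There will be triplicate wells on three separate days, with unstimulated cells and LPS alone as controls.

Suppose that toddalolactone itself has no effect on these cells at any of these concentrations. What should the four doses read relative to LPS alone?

The 10 µmol/L wells should read far below LPS alone, probably near the unstimulated baseline. The 1 µmol/L wells may be modestly reduced, and the two lowest doses should read about 100%.

The cause is the solvent. Your top solution is neat DMSO, so the four doses contain 10%, 1%, 0.1% and 0.01% DMSO. Sixteen hours in 10% will badly damage or kill RAW264.7 cells, while 1% can dampen their LPS response. Because your LPS control contains no DMSO, an inert compound would look like a dose-dependent inhibitor.

Make a 10 mmol/L stock instead, keep DMSO at 0.1% in every well including controls, and check viability alongside.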